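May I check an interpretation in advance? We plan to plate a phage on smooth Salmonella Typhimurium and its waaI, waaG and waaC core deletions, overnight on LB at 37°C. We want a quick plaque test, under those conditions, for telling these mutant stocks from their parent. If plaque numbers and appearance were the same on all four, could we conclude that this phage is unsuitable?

Your design removes a component and reads only the final outcome, so an alternative route could conceal the component's usual role. With these strains there is an obvious candidate. Core truncation takes off O-antigen and can let a phage use a newly exposed protein, even when it needs a core sugar on the parent.

That becomes an error only when sensitivity in the mutants is used to explain infection of wild type. You are asking whether the plates look different, and indistinguishable plates are useless for identification whichever receptor produces them.

So yes, that result would rule the phage out for your purpose. You need no branch mutant or adsorption assay. Run the dilutions as planned, and if the four strains give matching plaques, move on to another phage.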